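How often is my "one" really several? I've been reading about overexcitable fly synapses, where the small spontaneous signals used to define one vesicle's effect are too big, probably because vesicles discharge together. Take them at face value and you infer fewer, stronger vesicles per nerve impulse.

Then there are fluorescent silica nanoparticles. They can seem nicely dispersed in serum-free medium yet pile up on cells, probably for want of stabilising proteins, and even a small spot may contain several. Both measurements credit an individual with what belongs to a group.

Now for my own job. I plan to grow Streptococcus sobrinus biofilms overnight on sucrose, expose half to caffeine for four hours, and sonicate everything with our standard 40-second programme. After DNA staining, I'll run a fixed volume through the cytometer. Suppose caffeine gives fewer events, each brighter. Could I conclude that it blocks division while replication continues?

I would be equating events with cells on both sides of a treatment that might alter their attachment. Joining alone lowers number and raises signal per object. My event is the synaptic signal or the silica spot, and my bacteria are the vesicles or particles within it. Fewer, brighter events could thus arise with no division defect at all.

I have a specific reason to wonder. In S. mutans, caffeine or xylitol can make established biofilms resist sonication in four hours, apparently by inducing a lectin that attaches cells to existing matrix. I don't know whether my species does this. Unlike vesicle release, though, it's something I can easily look at.

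Before interpreting anything, I'll give both groups 4, 8, 12 and 16 ten-second pulses, ice-cold, and score objects larger than pairs in three fields or more. Whichever condition holds out longest will set the minimum routine for every sample, provided control viability and staining survive it. If aggregates explain the difference, it should shrink as they disappear.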